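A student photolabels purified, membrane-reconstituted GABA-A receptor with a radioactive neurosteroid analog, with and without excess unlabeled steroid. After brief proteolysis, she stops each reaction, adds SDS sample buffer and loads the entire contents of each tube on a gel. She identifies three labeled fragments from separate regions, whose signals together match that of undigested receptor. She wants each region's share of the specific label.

1. How do these bands arise?

Light fixes the probe to nearby residues, and protease divides the labeled receptor into pieces that the gel separates.

2. Could a detached domain have escaped her analysis?

That risk arises when a solubilized digest is fractionated and only the complex's peak is examined. She loaded everything, so detached pieces are in the lane too.

3. How should she calculate the shares?

She should subtract each band's signal with competitor from its signal without, at equal loading, then divide by the sum of the three differences. These shares do not measure affinity.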